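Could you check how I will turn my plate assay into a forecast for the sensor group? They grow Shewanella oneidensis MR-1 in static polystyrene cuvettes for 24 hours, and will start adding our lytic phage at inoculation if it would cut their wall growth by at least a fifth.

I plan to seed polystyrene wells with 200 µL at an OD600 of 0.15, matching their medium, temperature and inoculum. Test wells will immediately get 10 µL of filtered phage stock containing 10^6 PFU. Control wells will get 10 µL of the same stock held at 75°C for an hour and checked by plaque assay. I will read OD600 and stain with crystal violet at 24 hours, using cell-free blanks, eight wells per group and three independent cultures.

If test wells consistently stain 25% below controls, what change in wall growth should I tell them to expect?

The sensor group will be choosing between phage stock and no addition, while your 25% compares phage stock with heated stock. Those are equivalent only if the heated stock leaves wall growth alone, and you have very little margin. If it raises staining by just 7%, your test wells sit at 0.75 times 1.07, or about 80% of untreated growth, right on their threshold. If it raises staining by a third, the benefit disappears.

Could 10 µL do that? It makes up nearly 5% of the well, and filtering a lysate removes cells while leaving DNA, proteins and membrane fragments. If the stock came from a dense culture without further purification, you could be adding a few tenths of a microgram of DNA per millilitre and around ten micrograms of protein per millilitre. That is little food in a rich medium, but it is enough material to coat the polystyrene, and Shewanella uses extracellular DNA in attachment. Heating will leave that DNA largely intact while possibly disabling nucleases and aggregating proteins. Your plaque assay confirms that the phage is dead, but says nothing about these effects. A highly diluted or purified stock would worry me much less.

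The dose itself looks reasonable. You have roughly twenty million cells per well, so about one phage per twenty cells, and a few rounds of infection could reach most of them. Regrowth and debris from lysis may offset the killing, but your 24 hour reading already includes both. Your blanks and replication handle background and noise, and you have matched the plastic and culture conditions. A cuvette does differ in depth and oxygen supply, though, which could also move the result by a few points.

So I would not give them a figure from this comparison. Even the direction is open. If untreated wells read 100 and heated stock raised that to 150, your test wells would read about 113, and the sensor group would get more wall growth by following your advice. Results with heated stock are mixed between labs, so it may prove neutral in your hands, but that needs checking directly.

Add eight wells per culture that receive 10 µL of plain medium at inoculation, on the same plates as the other two groups. After subtracting blanks, divide the live stock mean and the heated stock mean by the plain medium mean within each culture. The heated ratio will show whether your original control shifts the baseline, and the live ratio gives the change that the sensor group cares about.

Tell them that the forecast awaits that comparison. Recommend the phage, at the same dose per millilitre, only if live stock consistently stains at least 20% below plain medium, and describe the figure as a plate estimate, since their cuvettes differ in shape.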